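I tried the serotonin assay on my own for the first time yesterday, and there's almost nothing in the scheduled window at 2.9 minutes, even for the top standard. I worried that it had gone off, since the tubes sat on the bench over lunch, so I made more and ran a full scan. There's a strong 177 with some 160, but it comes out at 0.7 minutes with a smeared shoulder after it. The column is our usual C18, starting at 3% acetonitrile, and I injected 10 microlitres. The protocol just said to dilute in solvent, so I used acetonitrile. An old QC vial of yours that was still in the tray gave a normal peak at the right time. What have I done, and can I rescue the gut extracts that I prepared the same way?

The acetonitrile diluent is almost certainly the cause, and your extracts should be recoverable. It is much stronger than the 3% starting mobile phase, so 10 microlitres carries serotonin straight through the column, ahead of your scheduled window. The 177 is intact protonated serotonin, 160 is its usual ammonia loss, and the normal QC shows that the system is fine. It's an easy mistake when a protocol just says "solvent".

To confirm, dilute some top standard tenfold with 0.1% formic acid in water. The peak should return to 2.9 minutes. If it is still distorted, inject 2 microlitres or dilute twentyfold.

Try the same on one extract, as gut usually has serotonin to spare. If it is too weak, evaporate an aliquot under nitrogen at no more than about 30 °C, redissolve it in starting mobile phase and spin it down before injecting. Make fresh standards in the matching solvent, keep internal standard levels matched if you use one, and allow for any dilution.

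A lunchtime on the bench is unlikely to have ruined anything, but serotonin does oxidise, so keep the extracts dark and frozen, ideally at -80 °C, until you run them. Let's also write the diluent into the protocol.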